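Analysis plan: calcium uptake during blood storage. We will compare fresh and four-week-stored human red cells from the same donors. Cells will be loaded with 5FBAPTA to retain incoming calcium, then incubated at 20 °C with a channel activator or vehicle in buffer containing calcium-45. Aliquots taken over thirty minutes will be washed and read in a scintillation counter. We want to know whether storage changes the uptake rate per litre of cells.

Chelator-loaded human red cells need special handling when uptake is calculated from ¹⁹F NMR peak areas. After calcium entry, a broad third peak near 7.3 ppm is seen at 37 °C but not at 20 °C, and it carries about a third of the calcium-dependent signal in warm lysates. For that readout we would wash, lyse and record warm.

Our readout, however, is radioactive decay. Calcium-45 is counted whether it is free, chelated or associated with protein, so the standard tracer calculation applies.

1. We will measure the hematocrit of each suspension and count a sample of the labelled medium. Its activity divided by its calcium content gives the specific activity.

2. At each time point, including one immediately after tracer addition, we will transfer a fixed volume into ice-cold, calcium-free saline containing EGTA. We will wash the cells until the supernatant counts are near background, watching for hemolysis.

3. We will solubilize and decolorize the entire pellet before adding scintillant. Counts will be corrected for background, quenching and decay since a common reference date. Quench correction matters because residual color lowers counting efficiency.

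4. We will subtract the initial sample's activity, then divide by the specific activity and by the volume of cells recovered. This gives the calcium accumulated from the medium per litre of cells.

5. We will fit a slope to the early, linear part of each time course and subtract the slope of its vehicle control. Fresh and stored cells will be compared within each donor, and the mean difference reported with a confidence interval.

Nothing in this calculation depends on whether a fluorine resonance is visible, and warming the incubation would alter the transport rate we intend to measure. We will run the assay at 20 °C and calculate uptake from the corrected counts with no additional term.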